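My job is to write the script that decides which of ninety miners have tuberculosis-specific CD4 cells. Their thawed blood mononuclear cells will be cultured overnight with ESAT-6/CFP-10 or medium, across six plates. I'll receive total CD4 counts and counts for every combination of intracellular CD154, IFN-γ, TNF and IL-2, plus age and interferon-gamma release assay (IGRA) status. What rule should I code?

I'm turning a treated-minus-control difference into a yes or no. Wherever the control runs high, that difference inherits its fluctuations and keeps any non-specific effect of treatment, so "above zero" says yes too readily.

Of my four markers, CD154 is the likeliest to run high. Alone, it can greatly overcount sensitisation, though the signal's origin is unsettled. An "any marker" rule would import the same excess positives.

So I'll sum the combinations containing at least one cytokine, and give CD154-only cells their own column. Each miner gets a one-sided Fisher's exact test between wells, with Benjamini–Hochberg adjustment across miners. A responder needs an adjusted value of at most 0.01 and at least triple the background frequency, so 0.30% rising to 0.40% fails however significant it is. Since labs report mixed experience with CD154, I'll also print each marker's raw background, and check both readouts against IGRA status.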